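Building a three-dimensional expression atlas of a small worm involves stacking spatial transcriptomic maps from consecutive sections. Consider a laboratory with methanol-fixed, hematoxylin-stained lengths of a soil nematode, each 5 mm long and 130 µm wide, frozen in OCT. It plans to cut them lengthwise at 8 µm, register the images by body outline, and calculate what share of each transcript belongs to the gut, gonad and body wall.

Registration by outline requires sections that span the body, so the atlas depends first on mounting. A cylinder of diameter d and length L, inclined at θ, supplies roughly (d − L tan θ)/t such sections of thickness t. Here, just 1.5° reduces 16 to zero. Facing the original block leaves that inclination intact. The resulting short profiles come from different body regions, and stacking them by outline misplaces their transcripts.

The remedy is to transfer the worm onto the cutting plane. Section a bed of plain OCT flat on the chuck, lock the head, and mark the chuck's orientation. Excavate the cold specimen, strip away its old medium, and set it down in contact from end to end. Freeze it promptly under a little chilled OCT, keeping the bed frozen. Retract the head, remount at the mark, equilibrate, and save every section containing tissue.

Begin registration only after confirming that both ends appeared nearly together. Because RNA preservation is only lightly documented, check integrity beforehand in spare material prepared both ways.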